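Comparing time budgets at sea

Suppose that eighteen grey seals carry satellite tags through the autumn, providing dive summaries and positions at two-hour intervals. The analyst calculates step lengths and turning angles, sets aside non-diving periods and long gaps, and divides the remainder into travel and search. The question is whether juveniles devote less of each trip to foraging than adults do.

An apparent age difference may reflect how widely seals search. When a pooled hidden Markov model offers only one search state, loose looping around patches can be scored as transit, costing some individuals almost nothing and others much of their search time.

Therefore, also fit a pooled model distinguishing focused search, broad search and transit. Plot both sets of labels, and adopt the richer model if it coherently separates winding stretches from directed travel. Compare ages again using each seal's focused, broad and summed search. Without independent evidence of feeding, these remain putative foraging.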